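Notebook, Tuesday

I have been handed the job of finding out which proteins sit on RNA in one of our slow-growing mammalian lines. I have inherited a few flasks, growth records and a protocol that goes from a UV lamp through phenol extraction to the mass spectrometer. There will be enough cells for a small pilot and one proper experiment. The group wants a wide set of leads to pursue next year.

My real constraint is how much protein survives extraction. Anything not attached to RNA mostly washes away, and UV probably attaches only a small share of what is bound. Seeing plenty of interphase RNA would not reassure me, since a transcript needs only a few links to get there.

I will therefore use 0.1% formaldehyde in PBS, for 10 minutes at room temperature, and stop it with 125 mM glycine for 5 minutes. That should give me substantially more protein per flask.

Will I just glue everything together? At this dose, capture should still depend on RNA and leave abundant bystanders behind. However, that is known only for a handful of HEK293T markers. My pilot will compare equal fractions from formaldehyde, UV, no crosslinking and no RNase. I want hnRNP C and SRSF1 to appear only after digestion, with actin and histone H3 absent. The same blot will tell me my actual gain.

I will call the hits RNA-associated, because some may be indirect. The lamp comes back when I need to show direct contact.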